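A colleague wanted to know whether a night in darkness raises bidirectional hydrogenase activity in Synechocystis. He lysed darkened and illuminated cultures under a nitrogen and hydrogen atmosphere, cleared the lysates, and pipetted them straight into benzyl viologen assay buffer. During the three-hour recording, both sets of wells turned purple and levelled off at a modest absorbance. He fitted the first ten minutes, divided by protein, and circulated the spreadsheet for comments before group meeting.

Keeping air out and fitting the earliest slope is what nearly anyone would do, but it can undercount this enzyme. Untreated lysate may reach only around half the rate it could, then stall. His comparison could therefore reflect how each extract behaved after lysis as much as the night in darkness.

I recommend repeating it with two additions. First, run 0.5 mL of each cleared lysate through a 5 mL desalting column equilibrated with anoxic buffer, collecting about 2.5 mL. Second, remeasure protein and dilute to 0.5 mg/mL with newly prepared reduced glutathione at 2.5 mM. The column provides much of the gain in rate, while the thiol adds more and makes it last.

He should replace the ten-minute fit, which a lag can distort, with three windows: 0–30 minutes, the fastest 30 minutes, and 120–150 minutes. The plateau does not prove that the enzyme died, so he should also test whether hydrogenase-free extract bleaches prereduced viologen.

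The size of the benefit is not well established. Assaying one lysate before the column, after it, and after glutathione, alongside a glutathione-only blank, will show what it gains him.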